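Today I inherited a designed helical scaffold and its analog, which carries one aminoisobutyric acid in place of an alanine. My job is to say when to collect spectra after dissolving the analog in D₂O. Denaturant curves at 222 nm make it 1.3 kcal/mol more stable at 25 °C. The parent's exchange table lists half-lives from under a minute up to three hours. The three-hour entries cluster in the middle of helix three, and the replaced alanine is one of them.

Could this gain be merely local? That happens when a modification stiffens a fraying helix, which moves the circular dichroism curve but leaves core opening much as it was. This alanine is among the most protected residues, though, so that concern doesn't apply.

I'll take the number as it stands. The expected slowing is exp(1.3/0.592), about ninefold, making the core half-life roughly 27 hours. After an initial spectrum, I'll sample the analog from about 7 to 80 hours under the parent's conditions and compare the slowest amides.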